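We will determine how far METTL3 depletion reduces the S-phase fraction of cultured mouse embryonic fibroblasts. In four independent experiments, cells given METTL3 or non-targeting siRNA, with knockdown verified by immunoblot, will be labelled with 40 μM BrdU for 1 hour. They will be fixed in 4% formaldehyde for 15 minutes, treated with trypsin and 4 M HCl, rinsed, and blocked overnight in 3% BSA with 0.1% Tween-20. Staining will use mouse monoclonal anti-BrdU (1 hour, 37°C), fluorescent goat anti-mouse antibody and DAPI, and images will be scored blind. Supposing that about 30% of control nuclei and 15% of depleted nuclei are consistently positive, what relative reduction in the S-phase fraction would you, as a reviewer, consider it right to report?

The ratio is only fair if labelling and detection work equally well in both groups, so I would first ask whether depleted cells could be in S phase yet score as negative. Slower replication or poorer nucleoside uptake would dim their signal, and that error would not cancel against the control. However, an hour in 40 μM BrdU is a generous pulse, and trypsin with strong acid exposes the epitope well. To create this difference, half of the replicating cells would have to drop to background, whereas a modest slowdown would leave them clearly positive.

The denominator also matters, because acid weakens DAPI staining and trypsin can detach cells. Either would have to affect replicating and non-replicating cells differently, and do so unequally between the siRNA groups. In fixed cells processed together, with nuclei still countable, that is unlikely to approach a twofold effect.

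I would report a relative reduction of about 50%, calculated as (30 − 15)/30, alongside the absolute fall of 15 percentage points and a confidence interval from the four experiments. Describe it as a halving of the S-phase fraction, measured by BrdU incorporation, relative to non-targeting siRNA.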